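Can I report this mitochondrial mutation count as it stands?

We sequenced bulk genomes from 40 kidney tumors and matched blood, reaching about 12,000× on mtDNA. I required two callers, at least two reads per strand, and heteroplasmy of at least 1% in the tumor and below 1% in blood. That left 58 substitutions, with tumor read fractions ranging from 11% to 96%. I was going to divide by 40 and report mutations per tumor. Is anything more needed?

Yes, you can report it, and dividing by 40 is the right calculation.

A 1% setting causes trouble when it lets in a crowd of calls between 1% and 5%. Systematic errors in that range can survive great depth, two callers, a matched normal and a strand filter, and they may show up as excess T>G substitutions. With such a list, you would default to 5% and go lower only if the lower calls had the same spectrum as the higher ones.

Your lowest call, however, is at 11%. A 5% cutoff would return the same 58 substitutions, so none of your count comes from the doubtful range. You have no low bins to compare and no correction to make.

Finish the analysis in the ordinary way.

1. Confirm that the error-prone positions 513–525 and 3105–3109 were masked, and remove any calls there if they were not.

2. Tabulate the substitutions for each tumor. Keep tumors with no calls in the table, because they belong in the denominator.

3. Divide the total by the number of tumors. If all 58 remain, the mean is 58/40 = 1.45 per tumor. Show how many tumors have zero, one, two or more, so that readers can see the spread.

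4. Describe the substitution types by strand, as you would for any mutation catalog. Expect mostly C>T on the heavy strand and T>C on the light strand. List control-region calls separately, since the bias reverses there.

5. State your depth, callers and filters, and mention that every retained call had a heteroplasmy of at least 11%.

Describe the result as the burden of detected somatic substitutions. It does not tell you how many mutations lie below your detection limit, but you need no further sequencing to report what you counted.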